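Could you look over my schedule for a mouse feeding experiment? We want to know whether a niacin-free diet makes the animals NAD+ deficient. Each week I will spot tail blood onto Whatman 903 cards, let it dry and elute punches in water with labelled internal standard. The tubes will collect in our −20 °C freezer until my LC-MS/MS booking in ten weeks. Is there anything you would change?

Add two volumes of acetonitrile to each eluate before freezing, giving 67%, or collect on guanidinium-coated cards. Although NAD+ falls on dried cards, it can climb to roughly two or three times its starting value in water eluates at −20 °C, probably because surviving enzymes make more. A deficient mouse could therefore read as normal, and adding solvent after storage would not reverse that. The evidence comes from limited work on human blood, so measure some mouse extracts fresh and again at ten weeks, requiring 85–115% of the fresh value.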